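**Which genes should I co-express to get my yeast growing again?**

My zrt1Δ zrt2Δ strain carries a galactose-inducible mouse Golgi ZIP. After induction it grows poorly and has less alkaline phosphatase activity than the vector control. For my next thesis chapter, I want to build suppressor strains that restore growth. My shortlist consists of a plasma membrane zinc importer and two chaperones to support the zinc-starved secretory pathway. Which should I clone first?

**Best answer**

Hold off on cloning until you have tried rescuing the strain with TPEN. Your whole shortlist assumes that secretory zinc shortage limits growth, which low phosphatase activity cannot establish. Zinc leaving the Golgi lands in the cytosol, where it can apparently become harmful even without Zrt1 and Zrt2. An importer could then aggravate the problem.

TPEN chelates zinc inside cells. Plate dilutions of both strains on galactose alone and on galactose plus 20 µM TPEN, dropping the concentration if the control falters. Look for a real gain by the ZIP strain over its own untreated spots, since harming the control also shrinks the difference.

Such a gain would point you toward genes that clear cytosolic zinc, such as the vacuolar transporter gene ZRC1. Your present list becomes reasonable if zinc supplementation rescues instead. I would give that plate second priority, because poorer growth on zinc might only mean that you stressed ailing cells further.

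The precedent is a single ZIP, so let your own plates decide. If neither treatment changes anything, the cause remains open.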